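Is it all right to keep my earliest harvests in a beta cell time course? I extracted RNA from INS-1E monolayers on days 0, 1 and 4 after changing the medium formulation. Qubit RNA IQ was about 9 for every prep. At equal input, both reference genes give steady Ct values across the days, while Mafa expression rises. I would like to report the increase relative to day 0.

Best answer: Hastily dropping the early harvests would cost you a valid baseline and could understate the response. Distrusting them makes sense for newly isolated islets, where RNase, probably from leftover acinar cells, can wreck RNA while IQ still looks acceptable. There you would need electrophoresis before believing a rise. INS-1E is a cell line with no acinar carryover, and your steady reference Ct values fit that. Keep every harvest and calculate fold changes against day 0 as planned, noting that quality was scored by IQ without electrophoretic confirmation.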